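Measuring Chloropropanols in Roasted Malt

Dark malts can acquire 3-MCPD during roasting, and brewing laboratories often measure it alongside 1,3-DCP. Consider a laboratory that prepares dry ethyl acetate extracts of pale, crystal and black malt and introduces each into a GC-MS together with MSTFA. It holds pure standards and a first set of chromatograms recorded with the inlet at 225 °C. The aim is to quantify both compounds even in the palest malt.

Such chromatograms result from a race between silylation and the removal of reagent by carrier gas. MSTFA boils close to 130 °C, and a conventional hot inlet probably expels it before the reaction ends. A very cold inlet reacts and transfers poorly. The best compromise for these compounds lies near 100 °C. That explanation is inferred and findings vary among laboratories, so confirm the setting as follows.

1. Install a deactivated retention gap and include a high-boiling keeper, such as propylene carbonate. Set a 100 °C inlet, a 60 °C oven, a helium flow of 1.5 mL/min and a 60-second splitless time. Aspirate MSTFA (1 µL), air (0.2 µL) and extract (1 µL).

2. Convert a standard completely by warming it with its own volume of MSTFA for 60 minutes at 70 °C. Do not puncture the cap, as the products are volatile.

3. Calculate apparent yield = (co-injection area / amount injected) / (reference area / amount injected). Use uncorrected areas, since dividing by a labeled analogue cancels the effect being measured.

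4. Measure this yield about four times at each of several temperatures spanning 100 °C. Adopt the one that serves the limiting analyte best in yield and precision. Values between a third and a half are to be expected.

5. Where the hardware permits, inject at 60 °C and heat to 250 °C at 2 °C/s, remaining splitless for 120 seconds. Yields may rise to about half for 3-MCPD and substantially higher for 1,3-DCP.

6. Compensate for the remaining shortfall by spiking each malt with both labeled analogues before extraction and calibrating through the same injection.

Validate with malt fortified at the reporting limit, and place blanks after concentrated standards because cool liners can retain residues. Work demanding complete conversion calls for at least 45 minutes in vials at about 70 °C, and those extracts need no cool inlet.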